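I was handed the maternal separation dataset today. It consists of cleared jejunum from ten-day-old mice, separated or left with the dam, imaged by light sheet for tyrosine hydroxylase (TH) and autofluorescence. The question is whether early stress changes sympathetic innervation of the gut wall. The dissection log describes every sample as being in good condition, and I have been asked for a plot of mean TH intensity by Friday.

A quick plot could pass off dissection damage as an effect of stress. If outer muscle has peeled away, the myenteric plexus has gone with it, lowering total signal and probably the mean. The log cannot reassure me, because bare submucosa looks like a normal surface, and even micrographs barely show the difference. I could err upward too, since outlining with TH switched off can enclose brilliant mesenteric bundles lying against the wall.

So I will get the filenames blinded and begin with 3D surfaces of each full segment, made from both channels. I will color the layers and roll each model around, hunting for ledges where muscle gives way to submucosa. Then I need to see both plexuses, myenteric and submucosal, in TH, opening slices wherever I hesitate. Only complete wall gets measured, even if that costs me whole samples. Faint staining under intact muscle stays, as it could be real.

Next I will cut away the bundles by tracing their approach from outside. Thresholding would be faster but could take plexus with it. Lumen and mucosa also go, because gut contents and dopaminergic cells can add unrelated signal. My value is the original TH intensity summed within what remains, divided by that volume.

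Before plotting, I will look over every mask again in 3D. After unblinding, I will check whether one group lost more tissue and whether nudging the cuts changes the conclusion. The case for trimming is largely anatomical, with no established size for either bias, so I want untrimmed values alongside.

I must also confirm that positions were matched and the groups processed together, as either could create a brightness difference. And since TH per axon can fall without axons disappearing, I will say nothing about density until I have fiber lengths from the same regions.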